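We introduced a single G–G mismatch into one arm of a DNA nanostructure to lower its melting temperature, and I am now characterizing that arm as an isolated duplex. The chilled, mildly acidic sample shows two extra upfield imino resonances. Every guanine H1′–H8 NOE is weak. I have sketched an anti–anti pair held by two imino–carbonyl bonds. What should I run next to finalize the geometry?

Redraw it tentatively as a Hoogsteen pair whose guanines alternate in the syn role. Such switching can blur the syn cross peak until both look anti. Your conditions also preserve solvent-facing iminos, so two resonances can accompany just one bonded imino.

Next, stop the switching by substituting the deoxy form of N1-methylguanosine for one partner, and acquire a carbon–proton correlation spectrum. The signature of syn is a C8 some 4 ppm downfield of its anti counterparts. Check that only the unbonded imino is lost and the rest hardly shift, since broader changes suggest you altered the pairing.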